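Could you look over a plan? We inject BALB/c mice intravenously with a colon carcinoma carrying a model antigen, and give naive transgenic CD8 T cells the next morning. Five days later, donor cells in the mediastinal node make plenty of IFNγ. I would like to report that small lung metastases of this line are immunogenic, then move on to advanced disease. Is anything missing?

Yes, you need established nodules. Your response may reflect dying injected cells activating antigen-presenting cells. Small, established lung melanomas activate CD8 cells yet generate few IFNγ producers, even without progressive growth or nodal invasion.

Reports differ between labs, so test your carcinoma. Transfer on days 1 and 7, including unchallenged recipients. Measure CD69 after 24 hours and, in parallel mice, peptide-stimulated IFNγ after five days. Check nodes for a tumor transcript by quantitative PCR at transfer and harvest. Preserved CD69 with little IFNγ in clean nodes suggests incomplete differentiation despite sufficient antigen.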